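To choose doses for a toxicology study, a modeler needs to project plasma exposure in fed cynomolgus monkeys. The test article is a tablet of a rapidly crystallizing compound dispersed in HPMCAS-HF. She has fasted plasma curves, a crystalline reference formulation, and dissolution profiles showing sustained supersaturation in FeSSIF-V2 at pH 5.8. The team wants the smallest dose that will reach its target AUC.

Start from what produces a plasma curve. Absorption depends on dissolved concentration, C. Crystals supply at most their solubility, Cs, so the dispersion's advantage is S = C/Cs.

Two processes compete to set S: the polymer dissolves and frees drug, or drug crystallizes inside the hydrated matrix. Release can win at pH 5.8 yet lose at 5.0–5.5, where HPMCAS-HF is barely soluble. Both conditions fall within the fed monkey's reported intestinal range of about 5–6. Higher pH downstream cannot be counted on, because it does not make crystals amorphous again.

It follows that the model needs S across that range:

S(pH, t) = C(pH, t)/Cs(pH).

Measure both terms in FeSSIF-V2 at 5.0, 5.5, 5.8 and 6.0. Run tablets and reference in triplicate at 75 rpm for five hours, loading at least 2 × Cs, and take diffraction patterns of the residues.

If acidic runs give S near or below 1 with crystals, while the reference ignores pH, the projected dose may undershoot and peak far later. This link is thinly validated and supplies no correction factor. Fix the dose after a 48-hour fed/fasted crossover.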